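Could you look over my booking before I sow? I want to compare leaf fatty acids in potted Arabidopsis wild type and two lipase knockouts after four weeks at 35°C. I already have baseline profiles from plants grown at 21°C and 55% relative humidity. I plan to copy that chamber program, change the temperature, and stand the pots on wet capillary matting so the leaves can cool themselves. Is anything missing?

Change the humidity too, and keep it at 80% or above for all four weeks. Otherwise all three lines may stall or die. Wet matting is unlikely to save them, because the probable trouble is that leaves lose water faster than small roots replace it.

The air's vapor pressure deficit in kPa is 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in °C and RH in percent. Your baseline is 1.1. The copied program gives 2.5, whereas 80% brings you back to 1.1.

First, log the heated chamber at rosette height. If it falls short, install a humidifier and check the temperature again. Try a spare tray, because 80% is a working minimum with little formal testing behind it.

Then give seedlings a week at 17°C, transfer them, and collect expanded leaves 25–30 days later for methyl ester analysis by gas chromatography. Should a knockout stop making leaves, try it at a higher humidity, still at 35°C, before calling it heat sensitive. Keep seed stocks in the cool chamber.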